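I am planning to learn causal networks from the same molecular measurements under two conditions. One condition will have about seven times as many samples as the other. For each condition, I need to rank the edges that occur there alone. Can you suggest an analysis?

Rushing to equalize the samples would discard data without improving AUROC for the larger condition's edges. For those, bootstrap both datasets at full size and rank by edge frequency in the larger minus that in the smaller. For the smaller condition's edges, matching ties or wins, so bootstrap it, repeatedly subsample the larger to its size without replacement, and subtract the other way. This holds for sparse linear Gaussian networks and planted biomedical differences, but is unproven between real populations. Confirm it on simulations resembling your measurements, then choose by direction.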